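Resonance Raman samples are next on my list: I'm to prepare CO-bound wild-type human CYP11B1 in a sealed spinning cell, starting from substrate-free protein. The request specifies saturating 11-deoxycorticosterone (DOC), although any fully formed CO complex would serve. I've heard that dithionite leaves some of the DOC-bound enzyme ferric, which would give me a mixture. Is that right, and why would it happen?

Yes, dithionite reduces only part of DOC-saturated CYP11B1. As for why, I can imagine a redox potential too low for easy reduction, but the steroid could also just slow the reaction or obstruct incoming CO. I do know that 5 mM Cymal-5 in place of DOC gives more complex and lets the wild type convert fully. I'll add that detergent, then dithionite, then CO, and check the Raman sample's own absolute absorption spectrum. It goes under the laser only once it peaks near 448 nm, with no 392 or 420 nm peak.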